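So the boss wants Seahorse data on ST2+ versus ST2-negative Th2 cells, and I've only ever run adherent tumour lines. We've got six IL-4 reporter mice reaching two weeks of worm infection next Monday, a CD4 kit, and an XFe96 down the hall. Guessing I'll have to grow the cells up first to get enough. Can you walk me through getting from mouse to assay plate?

Yes, you'll probably need to grow them, since few node or spleen Th2 cells are ST2+. Use IL-2 and IL-33 alone. The infection has already primed them, and CD3/CD28 lowers ST2+ yield even with IL-33 present. This works for H. polygyrus, so pilot it for other worms.

Budget 200,000 cells per well and at least three wells per population. Stain an aliquot before choosing between two pools of three mice or one of six. Each pool is one biological replicate.

1. This week, book the sorter and XFe96 for the Saturday after harvest and practise with spare CD4 cells, titrating density and FCCP (0.5 to 2 µM).
2. On Monday, collect mesenteric nodes and spleen, adding mediastinal nodes for a lung-migrating worm. Lung is then richer in ST2+ cells but needs digestion. Compare populations from the same tissue.
3. Enrich with the CD4 kit. Culture total CD4 cells for five days at 0.5 million/mL in complete RPMI with human IL-2 (100 U/mL) and mouse IL-33 (25 ng/mL), using 1.2 mL per well in uncoated 12-well plates.
4. On Friday, hydrate the cartridge at 37°C without CO2. Coat the assay plate with poly-D-lysine or Cell-Tak, since T cells won't attach unaided.
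5. On Saturday, sort live CD4+ CD44-high reporter-positive cells into ST2+ and ST2-negative fractions, expecting roughly half in each. Use a bright ST2 antibody, a fluorescence-minus-one control and a 100 µm nozzle.
6. Rest the cells for one to two hours in complete medium. Wash into XF RPMI, pH 7.4, with 10 mM glucose, 2 mM glutamine and 1 mM pyruvate, then recount.
7. Seed equal live numbers in 50 µL and spin at 200 g for one minute without the brake. Leave the corners as medium-only blanks.
8. Incubate for 25 minutes at 37°C without CO2, gently top up to 180 µL, check for an even monolayer, and allow another 20 minutes.
9. Inject oligomycin (1.5 µM final), your optimised FCCP, then rotenone and antimycin A (0.5 µM each).

Agilent's T Cell Metabolic Profiling kit is worth considering because its BAM15 gives steadier maximal respiration than FCCP.

IL-33 itself alters metabolism, so take both fractions from the same culture and report them as cultured cells. If your boss wants fresh cells, prepare the cartridge and plate on Sunday and sort on Monday, though even six pooled mice may fall short.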